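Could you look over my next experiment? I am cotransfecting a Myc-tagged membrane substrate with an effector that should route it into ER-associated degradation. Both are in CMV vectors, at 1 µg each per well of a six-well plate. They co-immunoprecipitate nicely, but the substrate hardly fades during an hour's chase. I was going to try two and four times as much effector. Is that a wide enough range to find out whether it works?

I would turn the substrate down before touching the effector. Binding already occurs, so the bottleneck may be the cell's own ubiquitination and extraction machinery. A CMV-driven substrate can probably swamp it, and additional effector would only lengthen the queue.

Reclone the substrate behind a moderate promoter such as SFFV U3, and verify that it is weaker in your line. The effector can keep CMV. Start with 50 to 500 ng of substrate plasmid at constant total DNA, looking for the faintest signal you can measure dependably.

At each dose, divide substrate signal with effector by signal without. Divide that by the corresponding ratio for an unrelated Myc-tagged protein in the same vector. If the result drops at lower doses, excess substrate was concealing activity, so work where it flattens. Do run this comparison, since the evidence for overload is narrow.

Now vary the effector, bearing in mind that too much can erase selectivity. Repeat your chase with a known sensitive substrate alongside. Your present construct remains useful for pull-downs.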